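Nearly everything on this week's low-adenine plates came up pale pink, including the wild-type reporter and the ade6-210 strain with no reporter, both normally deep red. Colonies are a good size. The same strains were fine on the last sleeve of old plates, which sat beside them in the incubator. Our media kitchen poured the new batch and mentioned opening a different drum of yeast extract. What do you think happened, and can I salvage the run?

The new yeast extract almost certainly contains more adenine, enough to suppress the red pigment. The ade6-210 strain has no reporter to desilence, and the old plates clear the strains and incubator. The other possibility is that the kitchen added adenine, as for ordinary YES, so check the batch record.

You can probably rescue the run, because the colonies are healthy, but I wouldn't score these plates.

1. Photograph them and keep them at 4°C as masters. A few days of cold may deepen the colour, though probably not enough for weak phenotypes.
2. Ask for a small batch from the old drum or another lot, and one from the new drum with definitely no adenine added. Streak ade6-210, the wild-type reporter and a white control such as the reporter in clr4Δ on each. If the new drum now gives red colonies, it was a recipe slip.
3. Repin or replica plate lightly onto medium that passes, grow for three to five days at 30°C, and chill for a day or two before scoring.
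4. If no good extract is available, use PMG or EMM with about 10 mg/L adenine and the other usual supplements, checking the controls first because the shades will differ.

If this is a deletion screen for pericentromeric silencing defects, also pin onto PMG without adenine and shortlist on strong or intermediate growth. That needs no yeast extract and tends to give fewer false leads than picking pink colonies.

Once you find a good lot, reserve enough for the whole project. The new drum should still be fine for routine YES.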